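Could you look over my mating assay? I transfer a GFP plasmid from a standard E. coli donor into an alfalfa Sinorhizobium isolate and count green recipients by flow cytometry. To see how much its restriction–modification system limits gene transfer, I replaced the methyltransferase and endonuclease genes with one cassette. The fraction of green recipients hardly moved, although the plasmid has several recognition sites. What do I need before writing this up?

Transfer frequency reflects all the recipient's barriers together. Removing the methyltransferase can unsilence a nuclease that targets methylated donor DNA, concealing the barrier you removed. Its prevalence is unknown, so check your isolate.

Knock out just the endonuclease, and divide that strain's green fraction by the wild type's to measure restriction. Then mate your cassette mutant with matched methylating and methylation-deficient donors. Repeat with its methyltransferase restored beforehand, alongside an empty-vector control. Poor transfer from the methylating donor, selectively rescued by the methyltransferase, points to a replacement barrier.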